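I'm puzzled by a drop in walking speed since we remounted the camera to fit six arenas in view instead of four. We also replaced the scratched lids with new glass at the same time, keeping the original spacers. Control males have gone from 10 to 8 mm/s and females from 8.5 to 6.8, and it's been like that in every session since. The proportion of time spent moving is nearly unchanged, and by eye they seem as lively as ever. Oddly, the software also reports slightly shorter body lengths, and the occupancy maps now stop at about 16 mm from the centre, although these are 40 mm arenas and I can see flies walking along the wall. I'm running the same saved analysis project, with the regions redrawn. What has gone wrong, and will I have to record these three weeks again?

Your saved project is almost certainly still using the old pixel-to-millimetre calibration, and you shouldn't need to record again. The wider view gives fewer pixels per millimetre, and redrawing the regions doesn't usually update the scale. Both sexes are at exactly 80% of their former speed, and 16 mm is 80% of your 20 mm radius. The new lids wouldn't shrink all those measurements together.

To confirm it, measure an arena's diameter in pixels in a new video and divide by the project's stored pixels per millimetre. I expect you'll get about 32 mm instead of 40. Then do the following:

- Copy the project and set the scale from the known arena diameter, or from a ruler filmed at floor height if the camera hasn't moved since. Check central and corner arenas, because a wider view can add lens distortion.
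- Reanalyse all sessions since the remount, leaving earlier ones on their original calibration. Speeds and lengths should rise by about 1.25 times, returning your controls to 10 and 8.5 mm/s, and areas by about 1.56 times.
- Recompute anything that depends on a threshold, including movement bouts, centre zones and interaction distances. A 5 mm proximity cutoff has really been 6.25 mm, so those results can't simply be multiplied.
- Review any settings given in pixels, especially minimum body area, since the flies now cover only about 64% as many pixels.

If you saved the tracks in pixel coordinates and they look clean, you can probably skip retracking. Should body length and arena size come right but speed stay off, check that the project's frame rate matches the videos.

Before pooling the two periods, compare their corrected controls, as lower resolution can slightly affect fine measures such as wing angle. From now on, film a ruler whenever the camera moves, and check that each session's tracks span about 40 mm.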